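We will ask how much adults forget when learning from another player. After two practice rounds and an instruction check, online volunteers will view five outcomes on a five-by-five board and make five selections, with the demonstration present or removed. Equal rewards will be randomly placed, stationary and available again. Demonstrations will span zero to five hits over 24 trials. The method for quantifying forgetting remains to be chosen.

The open choice matters, because you will be combining the records of individuals who needn't respond alike. Adding unlike contributions wipes out whatever distinguishes them. In vision research, a neuron's response to flickering bars sums many inputs, masking differences in their shapes that can, in models, explain its preference for one direction of movement.

Your volunteers are the inputs. A group error count would spread the behaviour of a distinctive few across everyone, and you would overstate the loss of remembered locations.

What needs separating is a known peculiarity of this task. Removing the demonstration can lead a minority to select exactly what they saw, including the empty squares, however well they do on practice and instruction checks. Why they do so is unresolved. Their repeated misses can yield much the same average as forgetting and guessing.

I recommend sorting people by strategy first. Discard all-hit trials for this purpose, label those who reproduce at least half the other demonstrations as copiers, and try neighbouring cutoffs. Report their frequency by condition, then the performance gap with and without them. If the gap largely disappears, attribute it to that subgroup, and don't call it general forgetting.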